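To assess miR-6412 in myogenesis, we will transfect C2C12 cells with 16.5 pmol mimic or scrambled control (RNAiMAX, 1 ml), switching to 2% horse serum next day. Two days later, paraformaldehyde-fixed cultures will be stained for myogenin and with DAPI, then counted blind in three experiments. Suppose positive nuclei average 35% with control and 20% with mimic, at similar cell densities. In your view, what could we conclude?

I'll begin with the dose. The mimic is at 16.5 nM, an ordinary concentration, which supplies about 10¹³ molecules to roughly 10⁵ cells. Only a tiny share reaches the cytoplasm, but that can still exceed natural miRNA levels and compete for Argonaute with myogenic miRNAs such as miR-1 and miR-206. Could that explain a fall from 35% to 20%? The scrambled duplex imposes a broadly similar RNA and lipid load, so generic saturation is unlikely to produce so large a difference. High levels could, however, repress targets that the endogenous miRNA barely touches.

Might the mimic run out? Only three days pass, with perhaps two or three divisions before low serum slows growth. Loaded miRNAs generally last for days, and myogenin rises within the first day or two of differentiation, so the timing fits. Dilution or incomplete transfection would tend to shrink the effect anyway.

I also wonder about cell loss, since sparse C2C12 cultures differentiate poorly. Selectively removing enough positive cells to reach 20% would cost nearly a fifth of all nuclei, and similar densities argue against both that and a large difference in cell contact.

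I would conclude that the miR-6412 mimic reduces the myogenin-positive fraction by 15 percentage points, about 43% in relative terms, supporting inhibition of early myogenic differentiation when this miRNA is raised. One time point cannot distinguish a delay from a lasting block, and the result does not establish a direct target or an endogenous role. Later myosin heavy chain staining and a miR-6412 inhibitor would be the natural next steps.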